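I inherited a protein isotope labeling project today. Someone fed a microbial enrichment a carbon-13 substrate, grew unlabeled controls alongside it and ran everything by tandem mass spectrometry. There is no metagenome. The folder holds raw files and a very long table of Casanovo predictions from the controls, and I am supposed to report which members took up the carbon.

My instinct is to search the whole table and trust the decoys. But most of those rows are probably wrong, and they aren't random errors. Each was built to explain one of my spectra. A version with two residues swapped has the same mass as the real peptide and may score better. It would pass false discovery control, and throwing it out afterward would just leave me with an unidentified spectrum.

So I have to remove the rivals first. I'll pool the runs, keep scores above 0.99, search those as intact peptides at a 1% false discovery rate, and quantify with MetaProSIP.

Won't I lose real sequences? Some, yes, but I may gain more as correct peptides win their spectra back. The support for that comes from fairly simple communities, so I should check it here. I'll run fresh searches at 0.95 and 0.995 too, and see which spectra switch sequence. Whichever cutoff gives the most labeled peptides found in two or more samples and matching plausible reference proteins is the one I'll keep.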